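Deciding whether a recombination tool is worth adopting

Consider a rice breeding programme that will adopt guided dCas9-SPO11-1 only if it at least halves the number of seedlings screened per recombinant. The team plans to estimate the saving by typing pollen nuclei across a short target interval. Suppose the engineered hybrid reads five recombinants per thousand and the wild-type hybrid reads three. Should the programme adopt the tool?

Halving the screening effort requires doubling the true recombination rate. The raw ratio, about 1.7, seems to fall short. However, digital PCR on rice pollen miscalls some parental nuclei as recombinant, and across short intervals these errors can be as numerous as real crossovers.

Pollen mixed from the two parents exposes the errors, since it contains only parental genotypes. Type it beside both hybrids in every experiment, pooling toward 10,000 genotyped nuclei per sample, or more if the mixture approaches the wild-type rate. Then calculate:

Fold change = (engineered − mixture)/(wild type − mixture)

A mixture reading of 1.5 per thousand would give 3.5/1.5, or about 2.3, reversing the decision.

Construct choice also matters. Under the maize ubiquitin promoter, a fusion made from genomic SPO11-1 overcomes spo11-1 sterility in Kitaake, while one made from cDNA does not. Because experience differs among laboratories, each programme should establish rescue and background in its own stocks. Evaluate the genomic fusion, and adopt it if the corrected increase is reliably twofold or more.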